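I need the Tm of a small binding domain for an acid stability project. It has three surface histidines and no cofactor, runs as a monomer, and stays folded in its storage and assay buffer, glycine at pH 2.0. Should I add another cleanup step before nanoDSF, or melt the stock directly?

Melting a stock directly means measuring whatever travelled with it, and anything that prefers the folded state raises Tm. Even a protein with no known metal site can collect stray zinc from reagents and keep it through chromatography. Near neutral pH, that possibility would justify comparing untreated and Chelex-treated samples.

The metal needs unprotonated groups to hold it, however. At pH 2.0, your histidines and terminal amine are protonated, as are most carboxylates, so a chance surface site has no useful grip on trace zinc. Since that is the very condition you want to describe, more cleanup would only cost protein. Melt the stock directly, in triplicate, and report the Tm with its buffer and pH.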